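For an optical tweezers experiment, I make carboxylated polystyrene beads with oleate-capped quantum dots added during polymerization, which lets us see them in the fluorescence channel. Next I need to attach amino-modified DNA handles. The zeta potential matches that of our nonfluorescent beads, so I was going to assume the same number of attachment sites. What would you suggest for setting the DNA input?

Count the usable sites on the fluorescent batch before choosing a DNA dose. Even dots added during polymerization end up at the surface, where they appear to block carboxyls, and capacity can fall with no change in zeta potential or drop in titration. About two-thirds of the plain beads' capacity is a starting guess, though it has little evidence behind it.

Take replicate 5 mg samples of both bead types, including controls without EDC. Activate for an hour with excess EDC/sulfo-NHS in MES, pH 5, then couple a saturating dose of the disulfide reporter N-APPA overnight in phosphate, pH 8. Wash thoroughly and release its chromophore with 4 mM TCEP for 45 minutes. Collect the supernatant and two rinses, and read them together at 343 nm.

Sites in nmol/mg equal 10⁶ × corrected absorbance × volume in mL, divided by the product of 8,000, path in cm and mass in mg. DNA will reach fewer sites than this, so vary its input on the loaded beads until you mostly obtain single tethers.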